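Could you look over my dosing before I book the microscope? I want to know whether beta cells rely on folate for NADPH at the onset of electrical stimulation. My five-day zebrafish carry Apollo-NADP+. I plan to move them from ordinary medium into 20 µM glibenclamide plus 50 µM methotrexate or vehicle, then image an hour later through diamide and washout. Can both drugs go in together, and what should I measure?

Yes, add them together. Combined dosing causes trouble when methotrexate stays on through many hours of stress, because it may then inhibit NAD kinase and prevent the NADP+ pool from growing. Your fish see it for one hour, which is already the brief exposure used to inhibit folate cycling, and the onset of stimulation is what you want to study.

Use 10 to 15 fish per group, staggered so that each gets sixty minutes. Include unstimulated fish with and without methotrexate, plus 200 µM UK5099 as a control for slowed recovery.

Record a five-minute baseline, five minutes in 10 mM diamide and a ten-minute washout, confirming that oxidation levels off and untreated fish recover. Fit the phases individually. Report anisotropy at twenty minutes minus that at five, along with the time to half of each animal's own recovery. Check that baselines and diamide drops are comparable.

If methotrexate changes neither readout, report no detectable folate dependence after one hour of stimulation. That conclusion applies to the early period you tested.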